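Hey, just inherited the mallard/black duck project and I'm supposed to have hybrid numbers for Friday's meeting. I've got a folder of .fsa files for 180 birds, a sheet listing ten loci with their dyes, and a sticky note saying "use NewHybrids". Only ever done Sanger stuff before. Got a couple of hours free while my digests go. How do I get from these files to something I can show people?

You need to turn the traces into allele sizes first, so spend today on that.

- Ask for the size standard, previous allele bins and which birds are known pure references.
- Load the files into GeneMapper, Geneious with its microsatellite plugin, or the free Osiris. Check sizing, then call one or two alleles per locus, watching for stutter.
- Export to GenAlEx for a PCoA plot, and convert to NewHybrids format via Genepop and PGDSpider.
- Run three chains with 50,000 burn-in and 200,000 sweeps, leaving birds below 0.9 probability unassigned.
- NewHybrids can call pure birds hybrids even when chains agree. Simulate pure birds from your references (hybriddetective in R) and run them identically. Your hybrid rate means little unless it clearly exceeds theirs.

For Friday, show the plot and scoring progress, with any counts marked provisional. These species share so much variation that ten microsatellites cannot reliably identify hybrids, so defensible numbers will probably need SNPs.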